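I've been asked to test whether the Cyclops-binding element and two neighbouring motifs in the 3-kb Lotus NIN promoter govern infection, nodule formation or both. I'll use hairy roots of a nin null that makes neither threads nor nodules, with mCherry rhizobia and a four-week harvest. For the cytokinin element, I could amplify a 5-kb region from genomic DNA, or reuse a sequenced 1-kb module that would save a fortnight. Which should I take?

Residual NIN activity is the obvious worry in a complementation assay, but this null makes neither structure, so any that I see can be credited to the construct.

The real issue is that I'd be asking what a gene can do without, after already discarding some of it. Showing that a reduced version works doesn't show that it has anything in hand. If it sits near the point of failure, the next thing I remove will look more important than it is.

The 1-kb module puts nodulation in that position. It gives respectable thread rescue, but infected nodules on only about half as many root systems as the longer region does. Once the Cyclops-binding element is mutated, it gives no nodules, whereas the 5-kb version still makes them. I'd write "both" against an element that organogenesis can manage without, and I couldn't trust that verdict for its neighbours either. Perhaps the flanks add binding sites or improve spacing, but that remains open.

I'll spend the fortnight and amplify 5 kb, with the 472-bp core between about 2.4 kb of upstream and 2.2 kb of downstream sequence. All three mutations will go on that backbone, beside an intact control. For each, I'll record the fraction of transgenic root systems with threads, with nodules of any kind, and with mCherry-positive nodules. I'll section the nonfluorescent ones, because they are what would show organogenesis continuing without infection.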